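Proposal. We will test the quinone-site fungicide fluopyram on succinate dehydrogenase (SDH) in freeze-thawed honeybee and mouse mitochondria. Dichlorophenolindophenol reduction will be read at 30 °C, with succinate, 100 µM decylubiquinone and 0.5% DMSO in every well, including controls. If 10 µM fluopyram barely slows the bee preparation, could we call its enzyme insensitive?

Review. Most readers would query the solvent, but DMSO is equal throughout. My concern is that a reagent and the test compound must share one binding site. Adding claimants to a fixed supply leaves less for each, and a real response can fade. A densely grown fungus hardly colours in response to a nearby bacterium, possibly because too many cells divide the inducer.

Your decylubiquinone will occupy sites that fluopyram would otherwise hold, so a susceptible bee enzyme could pass as insensitive.

Please omit the quinone and follow succinate:cytochrome c reductase at 550 nm, using 10 mM succinate and 40 µM oxidized cytochrome c, with cyanide and rotenone. Match the species by uninhibited SDH activity, and titrate from nanomolar upward. Then substitute 20 mM glycerol-3-phosphate, which also uses native quinone and complex III but skips SDH. Credit inhibition to SDH only where this second IC50 is much higher.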